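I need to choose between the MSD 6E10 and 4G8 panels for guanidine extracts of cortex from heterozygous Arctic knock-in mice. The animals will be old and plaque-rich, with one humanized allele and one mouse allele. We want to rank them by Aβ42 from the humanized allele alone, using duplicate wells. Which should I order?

With a substitution inside one antibody's site, my instinct is to pick the other. That can mislead when the aim is detecting scarce target, because binding maps don't rank sensitivity. Indeed, in young Arctic homozygotes, limited evidence puts 4G8 ahead despite its altered epitope, for unknown reasons.

But my job turns on selectivity. These brains make mouse Aβ too, and 4G8 recognizes it, so its signal would combine both alleles. The preference of 6E10 for the human N-terminal region is well established, and the Arctic change leaves that region alone. Extra sensitivity couldn't make 4G8 answer my question.

I'll order 6E10, dilute the extracts into range, and match guanidine in the standards as usual.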